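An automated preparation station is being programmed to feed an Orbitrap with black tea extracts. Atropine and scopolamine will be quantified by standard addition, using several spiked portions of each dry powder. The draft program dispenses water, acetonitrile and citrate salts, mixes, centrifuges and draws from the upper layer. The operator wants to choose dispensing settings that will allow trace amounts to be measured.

The needle samples only acetonitrile. With D as the organic-to-aqueous concentration ratio, mass balance puts the fraction D·Vorg/(D·Vorg + Vwater) there, where V denotes layer volume. Citrate keeps both alkaloids charged, probably making D small, so water costs signal. Standard addition corrects the concentration but cannot restore sensitivity.

Therefore, program no water and 30 minutes of shaking in acetonitrile before the salts. Because supporting evidence is sparse and the equation ignores release from tissue, compare raw areas from wet and dry portions, including contaminated tea, before enabling water.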